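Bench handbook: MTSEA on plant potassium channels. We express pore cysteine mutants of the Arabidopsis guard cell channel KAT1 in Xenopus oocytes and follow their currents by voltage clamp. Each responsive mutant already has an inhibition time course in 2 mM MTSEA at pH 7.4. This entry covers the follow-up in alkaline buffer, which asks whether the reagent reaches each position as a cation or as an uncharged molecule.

1. **Run 2 and 0.1 mM at both pH 7.4 and 9.5.** This is the essential step. Millimolar reagent may nearly saturate modification, apparently because a slow protein movement must expose the cysteine. A weak pH effect alone could therefore make you dismiss the cation wrongly.

2. **Start by allowing for twofold slowing at alkaline pH and 2 mM.** Near saturation, a tenfold loss of active reagent may do no more than that, and additional thiolate helps little. Expose for four to five of the longer time constants, extending until a plateau appears. Dilute solutions may need much longer.

3. **Control for other losses of current.** Alternating sweeps with and without MTSEA reveals rundown. Scoring after washout removes reversible block. Loading the oocyte with cysteine intercepts reagent that crosses the membrane.

4. **Take the pH of the finished solution.** The cation fraction is 1/(1 + 10^(pH − 8.5)), and the rest is uncharged. Small errors matter, because the fall from pH 7.4 is tenfold at 9.5 and thirtyfold at 10.0.

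5. **Graph the time constant against 1/C for each species, with an adjustable intercept.** C is that species' concentration. In τ ≈ τmin(1 + K/C), the intercept gives the floor τmin, and slope divided by intercept gives the half-maximal concentration K, which need not be a binding constant. Forcing the line through zero conceals the floor.

6. **Prefer the species giving one rising line with the conditions correctly ranked.** One very dilute point can flatter a poor fit. If both species fail, examine thiol ionization, reagent hydrolysis and the channel's own pH sensitivity.

7. **Dilute before comparing gating states.** Saturated rates can misrepresent access. Both rates should respond to concentration and keep a steady ratio before you compare that ratio with the change in open probability.

8. **Repeat for every mutant.** Support for saturation is sparse and comes from another channel, and a fit does not prove the mechanism. Where the intercept is negligible, use τ = 1/(kC).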